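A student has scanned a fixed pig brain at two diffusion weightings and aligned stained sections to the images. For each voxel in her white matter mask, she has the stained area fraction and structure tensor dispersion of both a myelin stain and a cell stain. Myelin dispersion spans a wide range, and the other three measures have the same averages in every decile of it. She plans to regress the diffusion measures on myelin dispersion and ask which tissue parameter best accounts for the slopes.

She should go ahead with the single-predictor regression she has planned.

**Question 1. When would that regression mislead, and why is it sound here?**

It misleads when the most dispersed voxels also hold the least myelin. Fanning fibres and a lower intra-axonal fraction reduce anisotropy in much the same way, and differ mainly in that only the latter moves the spherical mean. A small mean shift borrowed from density can then make extra-axonal space the confident winner, unless all the stain metrics are fitted together. In her mask, the other metrics stay level across the whole dispersion range, so her slopes have nothing to borrow from them.

**Question 2. How does she get from the images to a parameter?**

She reduces each shell to its rotationally invariant l=0 and l=2 measures and regresses these on centred myelin dispersion, keeping the intercept as the baseline. She forms Δy = βδ, where β holds the slopes and δ is dispersion's range from the 0.1th to the 99.9th percentile. Resampling voxels gives the covariance C of that change.

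Next she draws about 20,000 parameter sets suited to fixed white matter. She nudges each parameter, moving fractions in opposing pairs, and learns the mean μ and covariance Σ of the signal derivative as functions of baseline. At her own baseline, she evaluates every candidate under Δy ~ N(aμ, a²Σ + C), integrates over change sizes a of either sign, and scales the scores to sum to one.

**Question 3. What should she check before reporting the winner?**

She should plot its predicted pattern against the measured one and calculate their chi-squared distance, because a high probability only ranks the candidates offered. If the match is good, she can report it as it stands. Otherwise the change is unexplained. Her report should add that candidates were tested one at a time and that unstained features, such as unmyelinated axons, went unmeasured.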